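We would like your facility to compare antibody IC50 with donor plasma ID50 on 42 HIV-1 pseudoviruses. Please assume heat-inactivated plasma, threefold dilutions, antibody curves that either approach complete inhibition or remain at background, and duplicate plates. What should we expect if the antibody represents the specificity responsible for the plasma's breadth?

Your comparison sorts responses at a fixed boundary, which undercounts whenever some real responses can never reach it. An antibody that plateaus below 50%, for instance, has no IC50 on viruses it truly inhibits, and can seem unrelated to the plasma.

That requires partial curves, however, and your responding curves rise almost to 100%. Every inhibited virus will therefore have an IC50.

Expect largely overlapping sensitive viruses, with low IC50 accompanying high ID50. We will run our standard IC50 analysis, count plasma ID50 above 100 as positive, and tie resistant viruses at the least potent rank. A shared specificity should give a strongly negative Spearman correlation.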